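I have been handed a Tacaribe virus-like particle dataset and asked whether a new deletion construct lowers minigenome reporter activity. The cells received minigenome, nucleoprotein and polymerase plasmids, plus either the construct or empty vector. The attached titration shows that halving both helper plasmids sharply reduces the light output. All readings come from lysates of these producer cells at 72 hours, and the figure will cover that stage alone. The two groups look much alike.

Most people would divide the construct signal by the empty-vector signal and take the answer at face value. Is there any reason I shouldn't? I would hesitate if these were target cells loaded with nucleoprotein and polymerase, since that surplus can hide transferred interference. Then I would want untransfected targets. But these are producers, and the titration shows that their helper supply is limiting. I will subtract background, calculate the usual ratio for each repeat, and report it with its uncertainty. A value near one means no detectable inhibition in producers under these conditions.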